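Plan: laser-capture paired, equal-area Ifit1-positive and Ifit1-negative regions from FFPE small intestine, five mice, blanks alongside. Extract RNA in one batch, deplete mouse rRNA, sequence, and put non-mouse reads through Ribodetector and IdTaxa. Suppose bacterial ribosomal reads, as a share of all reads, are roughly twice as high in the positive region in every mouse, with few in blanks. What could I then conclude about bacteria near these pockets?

Contamination or uneven rRNA carry-over would have to favour the positive capture in all five mice to produce this pattern. The pairs share tissue, capture area and extraction batch, and equal areas should give similar host RNA input. The sparse blanks make reagent contamination a minor contributor, while variable depletion should scatter the ratios in both directions. Neither is a likely source of a consistent doubling.

I could conclude that Ifit1-positive pockets are associated with roughly twice as much bacterial rRNA, relative to total sequenced RNA, as matched negative regions. That supports local bacterial enrichment, although it does not give cell counts or establish that bacteria cause the pockets.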